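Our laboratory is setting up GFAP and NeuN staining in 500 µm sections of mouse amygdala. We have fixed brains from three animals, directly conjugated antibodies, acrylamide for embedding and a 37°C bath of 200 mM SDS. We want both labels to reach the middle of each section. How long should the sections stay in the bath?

Most people would wait until the sections turn transparent, reasoning that less lipid means easier antibody entry. Following how the signal arises shows what this misses.

Signal at depth z depends roughly on the product of surviving epitope, the fraction occupied by antibody and the efficiency of light collection. SDS improves access and optics but probably damages epitopes. These opposing effects create an optimum, and it comes early. Expect the best labeling at one to two days, with shallower labeling by three. Transparency reports only the optics, so each antibody needs its own measurement.

1. Use tissue fixed in 4% paraformaldehyde (PFA) for 48 hours at 4°C, and embed in 4% acrylamide without PFA.
2. Clear sections from each animal for one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in that buffer for one hour at 50°C.
4. Apply 5 µg/mL antibody at room temperature for 18–24 hours. Stopping early exposes differences in penetration.
5. Image the whole thickness with identical settings, and segment every plane.
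6. Pixels inside the mask contain label plus background, while those outside estimate background. Corrected signal is therefore C(z) = mean inside − mean outside.
7. Find the depth where C drops to half its maximum. Because this discards absolute intensity, compare brightness too. Damaged tissue captures less antibody and can give a deceptively flat curve.
8. Select a duration giving deep, bright labeling for both targets, or process them separately if they conflict. Extend staining to three days and confirm that the center is labeled.

The expected optimum comes from limited evidence, and results elsewhere are mixed. Treat 48 hours as a starting point for your curves to confirm or overturn.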